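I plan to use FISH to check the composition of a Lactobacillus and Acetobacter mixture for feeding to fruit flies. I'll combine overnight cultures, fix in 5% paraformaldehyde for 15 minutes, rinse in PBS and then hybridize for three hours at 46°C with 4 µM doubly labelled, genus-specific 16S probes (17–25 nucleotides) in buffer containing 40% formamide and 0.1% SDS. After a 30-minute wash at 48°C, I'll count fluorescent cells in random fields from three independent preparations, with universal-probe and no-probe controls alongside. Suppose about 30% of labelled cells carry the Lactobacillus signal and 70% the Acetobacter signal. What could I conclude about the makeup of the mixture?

Let's follow a probe from the buffer to a ribosome, because a cell only enters our count if that journey succeeds. Acetobacter is Gram-negative, with thin peptidoglycan, and usually admits oligonucleotides readily after paraformaldehyde fixation. Lactobacillus has a thick Gram-positive wall, and aldehyde-fixed cells often admit probes poorly unless that wall is opened. Here we go straight from fixation and PBS to hybridization, with no lysozyme or ethanol step. Formamide and 0.1% SDS may help some cells label, but neither digests peptidoglycan, and a second dye does not help a probe that stays outside.

How much would this matter? If we detected nearly all Acetobacter but only about 43% of Lactobacillus, an equal mixture would read as 30:70. If we detected a fifth, the true mixture would be about 68% Lactobacillus. Losses of that size are plausible with untreated walls, although they vary with strain and growth phase, so even the identity of the majority is in doubt.

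Would our controls warn us? The universal probe faces the same wall, so impermeable cells would be missing from that count too. The genus counts could add up perfectly to the universal count and still be wrong. The no-probe control only measures background fluorescence.

We can conclude that both genera are present, but 30% probably underestimates Lactobacillus, and we cannot say that Acetobacter dominates. We should add lysozyme after fixation, starting at roughly 10 mg/ml for 15 minutes and adjusting on pure cultures so that Lactobacillus labels without Acetobacter being lost. We then compare FISH-positive cells with all cells seen by DAPI or phase contrast. Once nearly every cell of each culture labels, we can recount the mixture and trust the proportions.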